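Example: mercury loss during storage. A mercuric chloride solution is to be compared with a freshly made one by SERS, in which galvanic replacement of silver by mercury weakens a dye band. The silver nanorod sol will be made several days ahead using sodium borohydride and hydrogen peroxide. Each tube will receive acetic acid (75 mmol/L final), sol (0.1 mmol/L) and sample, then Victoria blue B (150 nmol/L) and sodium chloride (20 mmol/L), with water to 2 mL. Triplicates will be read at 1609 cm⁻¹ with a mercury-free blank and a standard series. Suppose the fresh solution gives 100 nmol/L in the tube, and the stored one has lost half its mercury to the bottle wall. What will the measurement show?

The 1609 cm⁻¹ band reports Victoria blue B sitting in the enhancing regions of aggregated silver. Mercury weakens it by altering that surface, so the blank should be strongest and less mercury should mean more signal. Mercury stuck to the bottle never reaches the tube. If none had been lost, the stored and fresh samples would give the same depressed band.

I would first ask whether leftover synthesis reagents could hide the difference. Borohydride could reduce mercury before it reacts with silver, but it hydrolyses over several days and would be destroyed quickly in the acetic acid. Peroxide could etch the rods, but silver catalyses its decomposition during that same wait. Any remainder would be shared by the blank and standards, so it would have to nearly abolish the response to spoil the comparison, which is unlikely.

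Chloride also deserves a thought, since it both complexes mercury and aggregates the sol. However, the sample meets the silver before the salt is added, and every tube gets the same 20 mmol/L. The chloride contributed by the mercuric chloride is about a hundred thousand times smaller, so it cannot produce a difference in aggregation. Nor should the silver run out, as it is in thousandfold excess over mercury. The response may curve if the most enhancing sites react first, but your standards will capture that.

You should see a stronger band from the stored solution than from the fresh one, with both below the blank. Read against the standards, the stored sample should give about 50 nmol/L versus 100 nmol/L, correctly showing a loss of half. Where the calibration is linear, its drop in intensity from the blank will be about half that of the fresh sample, which does not mean that the band itself doubles.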